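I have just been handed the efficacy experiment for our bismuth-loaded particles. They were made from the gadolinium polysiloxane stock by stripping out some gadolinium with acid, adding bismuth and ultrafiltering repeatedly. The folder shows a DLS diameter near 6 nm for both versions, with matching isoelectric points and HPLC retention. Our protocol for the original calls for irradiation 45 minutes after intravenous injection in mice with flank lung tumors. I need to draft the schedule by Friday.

I can't assume 45 minutes carries over, because none of those matches measures clearance. Processing may have removed the smallest particles, and DLS could overlook a 1–2 nm increase that sharply slows renal filtration.

I'll compare both by Taylor dispersion. Whatever that shows, I'll measure their metals in blood, tumor, nearby tissue and clearance organs at treatment dose, sampling at 45 minutes, 1, 4 and 24 hours and 7 days, with three mice each. I'll schedule irradiation for when blood and nearby tissue have cleared but tumor remains loaded. Friday's draft leaves the interval blank.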